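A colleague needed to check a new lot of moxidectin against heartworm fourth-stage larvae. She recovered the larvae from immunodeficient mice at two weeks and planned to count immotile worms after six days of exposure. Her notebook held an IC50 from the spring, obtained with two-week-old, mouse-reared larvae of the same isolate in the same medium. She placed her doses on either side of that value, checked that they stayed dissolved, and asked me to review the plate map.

Her reference IC50 already comes from larvae that grew in mice. A series needs extending by two to three logs when its reference comes from cultured larvae, which keep moving but are stunted and can be far more drug-sensitive than host-reared ones. She has made no such switch, and age, isolate and medium also match. Bracketing the spring value is therefore the right use of her worms. She should run the plate as drawn, with a matched vehicle control, and confirm that the responses straddle 50% before reporting the fitted IC50.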